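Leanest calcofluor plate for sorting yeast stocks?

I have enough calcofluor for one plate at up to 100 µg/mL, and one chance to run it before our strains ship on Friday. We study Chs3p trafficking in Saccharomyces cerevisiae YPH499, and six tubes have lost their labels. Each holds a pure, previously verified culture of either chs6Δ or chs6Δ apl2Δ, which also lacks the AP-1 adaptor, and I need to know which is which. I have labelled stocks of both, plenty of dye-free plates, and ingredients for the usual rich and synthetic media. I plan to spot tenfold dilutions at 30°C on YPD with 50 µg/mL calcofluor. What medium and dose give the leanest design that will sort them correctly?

The assay rests on a sound distinction. Without Chs6p, Chs3p is held inside the cell, wall chitin falls, and the cells resist calcofluor. Removing Apl2p disrupts that retention and lets Chs3p reach the surface again, restoring chitin and sensitivity. The single mutant should therefore grow where the double mutant struggles.

The medium is the first thing that could spoil this. Ordinary synthetic medium is acidic, and calcofluor can precipitate and lose effectiveness at low pH, making both genotypes look resistant. YPD is much less troublesome and covers the auxotrophies of YPH499. With no plasmid selection mentioned, nothing is gained by changing it. The strain's adenine defect may colour the colonies, but both genotypes share it and the readout is growth.

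Dose is the next consideration, since the AP-1 bypass need not restore fully wild-type sensitivity. However, 50 µg/mL is a normal discriminating concentration, and a dilution series exposes partial inhibition that one dense spot would hide. Using the entire allowance could also slow the resistant strain, and nothing stated suggests that it is needed.

The tubes may differ in age, density or viability, and a weak inoculum could masquerade as sensitivity. The same dilutions on a dye-free plate settle that at no cost in calcofluor. A rare resistant suppressor would give scattered colonies rather than even growth down the series, and purity is already established. A fault affecting the whole plate, such as inactive dye, would be obvious from the labelled stocks failing to separate. Six unknowns and two references, at four dilutions each, make 32 spots and fit comfortably.

Keep YPD with 50 µg/mL calcofluor at 30°C. Spot four tenfold dilutions of the six unknowns and both labelled stocks on that plate and on dye-free YPD, and read after two to three days. Call resistant cultures chs6Δ and sensitive ones chs6Δ apl2Δ, matching each to its reference. This is very likely to sort all six correctly.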